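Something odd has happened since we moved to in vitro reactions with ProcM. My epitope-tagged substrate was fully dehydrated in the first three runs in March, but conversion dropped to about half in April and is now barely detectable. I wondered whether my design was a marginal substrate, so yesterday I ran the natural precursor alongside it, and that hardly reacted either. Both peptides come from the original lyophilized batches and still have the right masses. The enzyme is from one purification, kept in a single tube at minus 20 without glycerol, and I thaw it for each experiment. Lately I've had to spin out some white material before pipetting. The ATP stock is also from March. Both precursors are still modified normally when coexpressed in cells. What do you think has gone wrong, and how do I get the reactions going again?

Your ProcM has almost certainly been inactivated by repeated freezing and thawing, and the white material is probably aggregated enzyme. Failure of the natural precursor, with normal modification in cells, argues against a design problem. Degraded ATP is a distant second, followed by oxidized reductant.

1. Start a fresh purification now, since aggregated enzyme is rarely worth rescuing. Keep it cold and finish with gel filtration if possible.
2. Store it in about 50 mM HEPES at pH 7.5, 300 to 500 mM NaCl, 10% glycerol and 0.5 mM TCEP. Avoid EDTA, which can strip the catalytic zinc. Flash-freeze single-use aliquots and keep them at minus 80.
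3. Make fresh ATP, neutralize it and aliquot that too.
4. Meanwhile, try the old enzyme with fresh ATP and TCEP, and run its supernatant and pellet on a gel. Recovered activity implicates the reagents, while ProcM in the pellet confirms aggregation.
5. Test the new preparation on the natural precursor under your March conditions. Typical values are 2 to 5 µM enzyme, 20 to 50 µM peptide, 2.5 mM ATP, 5 mM magnesium chloride and 1 mM TCEP, overnight at 25 °C.

If fresh enzyme also fails, remake the buffer, check the final reaction pH and dissolve fresh peptide. Coexpression can supply modified material in the meantime.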